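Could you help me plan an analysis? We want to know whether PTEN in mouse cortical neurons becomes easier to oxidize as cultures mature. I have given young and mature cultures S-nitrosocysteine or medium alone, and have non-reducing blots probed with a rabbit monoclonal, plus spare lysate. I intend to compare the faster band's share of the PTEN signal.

Base your comparison on how much reduced PTEN disappears. This oxidant can hide PTEN from a monoclonal, so the faster band's share could make both ages look resistant.

1. Correct each reduced band for total lane protein to obtain R.
2. For each age, calculate percent loss as 100 × (1 − R_exposed/R_control).
3. Treat separate portions of your spare lysate with vehicle, DTT or ascorbate, checking the ascorbate against a known S-nitrosothiol. Rescue only by DTT points to a disulfide.

The precedent is a single antibody in rat smooth muscle, so establish that rescue in neurons before calling the loss oxidation.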